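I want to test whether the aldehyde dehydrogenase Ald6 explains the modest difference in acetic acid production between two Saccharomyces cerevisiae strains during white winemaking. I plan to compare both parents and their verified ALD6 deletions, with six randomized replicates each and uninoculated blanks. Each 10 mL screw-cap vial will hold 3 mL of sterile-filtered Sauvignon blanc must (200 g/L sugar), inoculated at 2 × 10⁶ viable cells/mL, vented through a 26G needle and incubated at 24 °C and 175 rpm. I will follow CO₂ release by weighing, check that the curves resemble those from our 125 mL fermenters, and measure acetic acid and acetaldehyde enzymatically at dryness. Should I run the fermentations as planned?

Verified deletions, both parents and six randomized replicates give me a reasonable test of whether the strain difference shrinks without Ald6. Blanks will estimate evaporation. My 3 mL contains 0.6 g of sugar and should release about 0.29 g of CO₂, which is easy to weigh.

But a fermenter mimics winemaking partly because there is little oxygen per volume of must. Does that survive scaling down? My 7 mL of headspace holds about 2 mg of oxygen, equivalent to over 600 mg per litre of must, against roughly 8 mg/L at air saturation. It won't all dissolve, but shaking a shallow layer will replenish what the yeast consume.

The needle limits later entry, and about 160 mL of CO₂ will eventually flush the vial. Neither protects the first hours, when absorbing just 3% of that oxygen would supply nearly 20 mg/L. That could alter growth, redox balance and acetaldehyde supply, and potentially the contribution of mitochondrial Ald4 relative to Ald6. A modest acetate difference could shrink or reverse, and I can't assume the effect cancels across genotypes.

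Would my checks catch it? Similar CO₂ curves would show similar sugar consumption, but acetate is such a small carbon flux that it could double without visibly changing them. Acetaldehyde at dryness could miss an early excess that was later consumed. I could therefore get a reproducible answer that applies only to aerated must.

I'll change the set-up before running the full comparison. I'll start with air-saturated must, so the yeast have some oxygen for lipid synthesis, and replace the headspace air with nitrogen before shaking. I'll first run both parents this way alongside the 125 mL fermenters, and proceed to the deletions once the vials reproduce their acetic acid levels and the difference between them.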